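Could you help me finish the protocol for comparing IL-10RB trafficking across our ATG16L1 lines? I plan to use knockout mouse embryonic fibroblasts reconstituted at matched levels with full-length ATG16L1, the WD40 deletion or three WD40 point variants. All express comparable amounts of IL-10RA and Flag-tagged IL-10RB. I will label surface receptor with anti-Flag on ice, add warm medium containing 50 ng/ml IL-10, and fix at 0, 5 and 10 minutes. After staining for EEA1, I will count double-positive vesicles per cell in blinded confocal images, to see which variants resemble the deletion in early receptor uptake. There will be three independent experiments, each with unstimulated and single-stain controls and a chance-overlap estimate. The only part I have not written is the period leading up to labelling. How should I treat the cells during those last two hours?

The habit before a cytokine experiment is to withdraw serum for a couple of hours, so consider what that would buy you. It usually lowers background phosphorylation, but you are counting labelled receptor in EEA1 vesicles. Ordinary serum is unlikely to supply active IL-10 at anything approaching 50 ng/ml, and your unstimulated cells will show how much uptake happens without added ligand. There is little background for starvation to remove.

Meanwhile, its costs can grow with time. Growth factor signalling subsides fairly quickly, whereas continued deprivation can lower mTOR activity, induce autophagy and alter endocytosis and recycling. Amino acid withdrawal in a salt solution would do this more strongly. Two hours could therefore leave you with cells whose membrane traffic has changed, and with ATG16L1 increasingly engaged at forming autophagosomes.

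You might expect that to affect all your lines equally. The WD40 domain is largely dispensable for canonical autophagy, so they should all respond, and matched expression removes the obvious difference in supply. But if receptor uptake needs available ATG16L1 with a working WD40 domain, diverting the protein would cost the full-length line more than the deletion. That could narrow the very gap against which you are scoring the point variants. I cannot say how large this effect would be, but I see no benefit that justifies risking it.

Other pretreatments have little to offer either. You do not need cycloheximide, because receptor made after surface labelling will not carry the antibody. Lysosomal inhibitors are unnecessary because little degradation is expected within ten minutes, and bafilomycin or chloroquine can themselves disturb endosomes and ATG16L1 recruitment. Your zero time point, single stains and chance-overlap estimate already address the main imaging artefacts.

I am fairly confident that the best treatment is to keep the cells fed. Write that they remain in their usual complete, serum-containing medium at 37 °C for those two hours, with no starvation or drugs, and go directly onto ice for labelling. Make up the warm IL-10 and the unstimulated control in that same medium, so that rewarming does not introduce a change in serum or nutrients.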